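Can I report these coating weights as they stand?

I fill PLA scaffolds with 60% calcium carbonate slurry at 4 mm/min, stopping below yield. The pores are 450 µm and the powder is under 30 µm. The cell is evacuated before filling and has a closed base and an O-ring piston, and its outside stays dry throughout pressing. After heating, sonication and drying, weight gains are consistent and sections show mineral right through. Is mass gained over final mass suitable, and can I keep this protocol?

Yes, use that calculation and keep the protocol.

A stroke as slow as yours would deserve attention in a mould that lets water escape. There, concentrated slurry can give scarce coating despite reaching the set force, probably because it dries to a stiff cake before getting into the pores. The remedy in that arrangement, based on preliminary evidence, is to press at around 100–200 mm/min.

Your cell has a closed base and a sealed piston, and nothing leaks. Taking longer therefore does not drain water from the charge. The mineral throughout your sections also shows directly that the slurry gets in, so you have no reason to borrow a speed meant for draining moulds.

Dry each cleaned scaffold to constant weight and calculate coating percentage as 100 × (final mass − starting mass)/final mass. Report the mean, standard deviation and number of scaffolds, together with a representative section. State the speed, force and sealed construction in your methods so that others can reproduce the conditions.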